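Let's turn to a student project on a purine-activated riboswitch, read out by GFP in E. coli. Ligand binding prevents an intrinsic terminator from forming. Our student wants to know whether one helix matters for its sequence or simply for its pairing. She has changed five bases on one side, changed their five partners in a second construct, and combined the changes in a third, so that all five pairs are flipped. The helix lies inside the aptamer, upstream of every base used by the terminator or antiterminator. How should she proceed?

Five flipped pairs might give you pause. When you flip that many in a terminator, especially beside its loop, you can weaken termination even though every base still has a partner. A switch you meant to lock off can come out bright. In that situation you would add flips one by one from either end and test each terminator with the aptamer removed.

But look at where her helix sits. All three mutants have the native terminator. If she deleted their aptamers, she would delete the mutations too, and end up making the same control three times. She can go straight ahead with the usual disruption and rescue experiment.

First, she sequences the three constructs and puts them, along with wild type, into the same host. She also includes cells carrying no reporter.

Next, she grows several independent colonies of each, splits every culture, and gives one half ligand and the other half solvent alone. She uses a dose that clearly induces wild type.

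Then she reads fluorescence and optical density at the same stage of growth. She divides the first by the second and subtracts the value for the reporter-free cells. For each construct, she plots both conditions with their scatter, and calculates induction as the signal with ligand divided by the signal without it.

Now, how does she read the plot? If each single-sided mutant loses induction and the combined mutant regains it, she has good evidence that the helix forms and that pairing is what matters. If the combined mutant also fails, restoring complementarity wasn't enough. Those particular bases may contribute to binding or folding, or the helix may be drawn incorrectly. And if all three respond normally, that pairing isn't required under her conditions.

So the four reporters she already has are the right ones for her question, and she can start her cultures today.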